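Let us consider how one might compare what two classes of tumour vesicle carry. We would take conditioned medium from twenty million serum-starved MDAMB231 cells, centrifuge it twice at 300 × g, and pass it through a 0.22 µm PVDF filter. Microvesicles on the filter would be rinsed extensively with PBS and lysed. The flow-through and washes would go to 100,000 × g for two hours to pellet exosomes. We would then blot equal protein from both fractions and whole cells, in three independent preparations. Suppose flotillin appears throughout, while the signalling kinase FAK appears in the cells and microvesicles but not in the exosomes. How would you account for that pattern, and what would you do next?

Your fractions differ mainly in size, so I would ask what could put FAK on the filter while keeping it out of the pellet. Microvesicles bud from the cortex and plasma membrane, where FAK works, whereas exosomes largely form in endosomes. Flotillin fits both origins and shows that your exosome lane contains vesicle material.

Leakage from dying cells is one alternative. Roughly, twenty million cells hold 4 mg of protein, so 1% lysis releases 40 µg, against perhaps 10 µg of microvesicles. However, soluble FAK is around 10 nm across and should wash through 220 nm pores, assuming the usual low-binding PVDF. Even 1% retention would contribute only 0.4 µg.

Debris deserves more attention, because 300 × g removes cells but leaves small fragments and apoptotic bodies. If FAK is similarly strong in your cell and microvesicle lanes, debris of ordinary cellular composition would have to make up most of the fraction. That is unlikely with healthy cultures, although a faint band would be less convincing. Apoptosis also tends to cleave FAK, so an intact 125 kDa band is reassuring.

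The likeliest account is that FAK is preferentially carried in microvesicles and is below detection in exosomes. Next, I would record viability at harvest, blot for GM130 and cytochrome c, and check that FAK floats with vesicles on a density gradient after a 2,000 × g clearing spin. Protease protection, with and without detergent, would then show whether it is enclosed cargo.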